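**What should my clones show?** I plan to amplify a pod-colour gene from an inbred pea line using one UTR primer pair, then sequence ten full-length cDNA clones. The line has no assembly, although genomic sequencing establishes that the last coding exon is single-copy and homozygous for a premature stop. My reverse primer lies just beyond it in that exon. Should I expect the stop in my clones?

**Best answer.** You are judging a transcript pool after one round of selective copying, which can misrepresent its members. Probe-based RNA assays have a similar weakness: probes for one gene can give vastly different counts, possibly because they bind or join unequally.

In cDNA cloning, duplicated first exons with different 5′ UTRs can let the forward primer decide which sequence wins. That might happen in your pea. To change your answer, though, the competing transcripts would have to differ at the position you care about. All of yours take that position from the same single-copy, homozygous exon, whichever first exon they start with.

Expect the stop in your clones, barring an occasional polymerase error. Go ahead with one primer pair and ten clones.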